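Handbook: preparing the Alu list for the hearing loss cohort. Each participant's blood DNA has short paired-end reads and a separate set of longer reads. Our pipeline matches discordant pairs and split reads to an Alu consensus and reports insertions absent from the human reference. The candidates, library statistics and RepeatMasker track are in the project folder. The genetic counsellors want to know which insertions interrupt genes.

1. Discard every candidate within 200 bp of a 7SLRNA annotation. Alu descends from 7SL, so these reads mimic insertions, yet their srpRNA class escapes an Alu-only mask.
2. Discard calls supported only by pairs within one library fragment length of reference Alus. Unusually sized fragments create false calls beyond a small pad.
3. Exempt long, uniquely anchored split reads from step 2, because they do not depend on fragment length.
4. Plot call density against distance to each annotation, since neither width is proven optimal. Widen until the excess disappears.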